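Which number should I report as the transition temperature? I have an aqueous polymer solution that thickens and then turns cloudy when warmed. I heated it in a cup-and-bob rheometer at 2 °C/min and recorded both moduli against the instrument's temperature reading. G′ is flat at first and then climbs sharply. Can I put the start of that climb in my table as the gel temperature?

Best answer: Not yet. Repeat with fresh portions at several rates from 0.2 to 2 °C/min, and keep the value from the slow range where the onset stops moving. You might expect fast heating to read high, but it can read low, plausibly because the sensor warms more slowly than the liquid. Results differ between labs, so let your own series establish the direction. Also, call that climb a pre-gel onset. Chains can associate before they gel or cloud, and claiming gelation requires frequency-independent tan δ in isothermal sweeps.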